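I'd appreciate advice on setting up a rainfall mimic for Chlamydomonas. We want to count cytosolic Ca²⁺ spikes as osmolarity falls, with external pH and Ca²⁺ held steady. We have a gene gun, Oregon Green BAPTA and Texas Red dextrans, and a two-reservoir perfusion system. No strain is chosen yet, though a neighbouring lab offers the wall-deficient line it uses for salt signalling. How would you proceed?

Be careful about borrowing a mutant on the strength of its performance with a different stimulus. Opposite challenges can be detected by different machinery, so a defect that heightens one response may abolish another. There need be no single quality of being osmosensitive.

Your neighbours' line may well spike beautifully in salt. Under hypo-osmotic shock, however, wall-deficient cells tend to remain quiet while a majority of walled cells respond. This rests on modest evidence, and the idea that the wall helps sense the shock is unconfirmed. With that line you would risk deciding that rain produces no Ca²⁺ signal, and a successful salt control would make the mistake more convincing.

Order a walled wild type, and give it a large drop that ends close to pure water. Let the cells recover for two hours after loading. Acclimate them for an hour in 5 mM HEPES, pH 7.4, with 1 mM KCl, about 300 µM free Ca²⁺ and 100 mM sucrose. Then switch quickly to tenfold-diluted, sucrose-free buffer, with pH and Ca²⁺ matched to the first solution. Acquire 3-5 frames per second, and expect small spikes of around 6%. Count every excursion of the green/red ratio that stays more than 3% over baseline for two frames running.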